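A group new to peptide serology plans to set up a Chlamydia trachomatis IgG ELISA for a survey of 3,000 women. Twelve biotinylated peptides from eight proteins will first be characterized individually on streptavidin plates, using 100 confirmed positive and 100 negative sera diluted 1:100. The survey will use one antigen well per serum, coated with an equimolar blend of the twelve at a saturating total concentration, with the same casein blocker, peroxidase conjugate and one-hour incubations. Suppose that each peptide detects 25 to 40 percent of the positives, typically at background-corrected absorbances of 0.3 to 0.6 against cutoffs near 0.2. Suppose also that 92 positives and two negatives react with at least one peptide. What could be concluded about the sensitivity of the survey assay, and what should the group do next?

It is tempting to conclude that the survey will have 92 percent sensitivity and 98 percent specificity. Those figures, however, describe twelve separate wells, with a serum called positive if any one reacts. Carrying them over assumes that each peptide gives as much signal in the blend as it does alone.

On a saturated streptavidin plate, the peptides share a fixed number of sites, so each gets about one twelfth of its former density. If signal scales with density, an absorbance of 0.3 to 0.6 becomes 0.3/12 to 0.6/12, or 0.025 to 0.05.

Could signals from several peptides make up the loss? The average positive serum recognizes 12 × 0.25 to 12 × 0.40, or 3 to 4.8 peptides. Its summed signal would be about 3 × 0.025 = 0.075 to 4.8 × 0.05 = 0.24, mostly below a cutoff near 0.2. Sera recognizing only one or two peptides would fare worse.

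The loss could be smaller if antigen was in large excess in the individual wells, or larger if wider spacing weakens bivalent IgG binding. The blend's cutoff might also fall, but background from serum, streptavidin and conjugate will not shrink twelvefold. Nothing stated settles these points, and keeping the blocker, conjugate and incubations the same does not restore peptide density.

The survey assay's sensitivity is therefore not established, and I expect it to be well below 92 percent. I am fairly confident of the direction, but not of the size of the drop, and results on signal loss in small peptide blends differ between labs.

Before using any survey sera, the group should run the actual blended well on the 100 positives and 100 negatives, set its own cutoff, and compare the calls with the individual results, particularly for sera that recognize few peptides. If the loss is substantial, they should change the format, for example to a few wells containing smaller blends of complementary peptides, and confirm its performance on independent sera before testing the 3,000 women.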